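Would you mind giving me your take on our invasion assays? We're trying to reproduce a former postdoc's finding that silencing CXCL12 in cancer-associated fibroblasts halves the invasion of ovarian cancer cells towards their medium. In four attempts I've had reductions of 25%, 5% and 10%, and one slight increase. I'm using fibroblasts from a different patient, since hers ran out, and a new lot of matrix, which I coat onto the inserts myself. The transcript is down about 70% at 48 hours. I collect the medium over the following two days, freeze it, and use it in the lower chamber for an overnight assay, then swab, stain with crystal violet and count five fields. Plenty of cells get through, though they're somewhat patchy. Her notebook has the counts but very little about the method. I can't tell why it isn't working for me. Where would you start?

I'd start by checking that your assay can detect a CXCL12 effect at all. Patchy invasion through hand-coated inserts, sampled in five fields, could produce that whole spread, and plenty of cells getting through may mean that the new matrix is too thin or that serum is doing the attracting.

Run triplicate inserts with unconditioned medium, the same plus 100 ng/mL CXCL12, control fibroblast medium with and without the CXCR4 blocker AMD3100 (about 10 µM, pretreating the cancer cells for 30 minutes), and knockdown medium. Keep serum at 0.5% or less, including during conditioning. Coat by protein concentration, since lots differ, starting around 250 µg/mL and 100 µL per 24-well insert for Matrigel, with cold tips and a level plate. Count the whole membrane blind, which is easier with DAPI. If replicates still disagree, try precoated inserts. If they agree but recombinant CXCL12 does nothing, check surface CXCR4 and thaw an early vial of her cancer cells.

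Before that run, put your frozen media through a CXCL12 ELISA, because it separates the next two suspects. Fibroblasts vary considerably between patients, and yours may secrete little CXCL12 or attract cells mainly through other factors. Low levels in control medium, or no effect of AMD3100 despite a good recombinant response, would point that way. In that case, screen two or three more donors at early passage.

Alternatively, a 70% drop in transcript at 48 hours may leave plenty of protein over the following two days. If the ELISA shows little reduction, improve the knockdown, wash well, and collect for just 24 hours. If protein is well down and AMD3100 works, dilute both media, as the remainder may be sufficient.

It's also worth emailing her about serum, coating and cell numbers. If a clean assay shows no effect across several donors, her result may have been particular to that patient's fibroblasts.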